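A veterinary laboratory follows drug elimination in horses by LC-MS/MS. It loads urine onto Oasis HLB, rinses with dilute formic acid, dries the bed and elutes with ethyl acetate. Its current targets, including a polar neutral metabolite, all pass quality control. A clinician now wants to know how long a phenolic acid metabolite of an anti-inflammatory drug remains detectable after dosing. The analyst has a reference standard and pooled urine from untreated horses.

1. Most analysts would first try the existing procedure, raising the spike until a peak appears. Why is that inadequate?

Under these conditions, HLB can lose around nine tenths of some phenolic acids while other targets look fine. A larger spike hides that loss, and the horses would seem to clear the metabolite early.

2. Which experiment should come first?

Extract all targets on HLB and on a different chemistry, such as Bond Elut Plexa. Give each sorbent blanks and triplicates spiked before and after extraction. Divide the mean "before" area by the mean "after" area and multiply by 100 for percent recovery. This check matters because the supporting evidence is narrow and may not carry over to this metabolite or to horses.

3. Suppose Plexa rescues the new metabolite but loses the polar neutral. What then?

Such reversals can happen. Try methanol or ammoniated methanol as the HLB eluent and measure again. If nothing suits both, favor the target needing the most sensitivity and give the other its own labeled standard. Choose validation spikes last.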